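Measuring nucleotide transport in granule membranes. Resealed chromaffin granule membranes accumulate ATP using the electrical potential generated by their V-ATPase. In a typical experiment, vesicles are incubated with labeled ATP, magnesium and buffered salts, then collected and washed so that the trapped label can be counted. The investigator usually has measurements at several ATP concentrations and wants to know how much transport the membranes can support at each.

A single buffer cannot answer this question, because the chloride concentration giving maximal uptake increases roughly linearly between 0.5 and 8 mM ATP. Reducing ATP can make a suitable buffer inhibitory, and increasing ATP can leave transport underactivated.

Choose the ATP levels first and sustain them with creatine phosphate and creatine kinase. Use acetate for magnesium and balancing salts. Sulfate and phosphate inhibit at a few millimolar, and phosphoenolpyruvate does so at tens of micromolar.

For every ATP level, measure uptake at 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, subtracting paired bafilomycin blanks. Fit the peak positions to optimal chloride = a + b × [ATP], and do not extrapolate. Expect about 5 mM at 1 mM ATP, although this bovine value needs confirming in each preparation.

The steep decline beyond the peak is easily mistaken for lost driving force. Check with oxonol V, which should retain roughly two thirds of its signal even when uptake is gone. The remedy is less chloride.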